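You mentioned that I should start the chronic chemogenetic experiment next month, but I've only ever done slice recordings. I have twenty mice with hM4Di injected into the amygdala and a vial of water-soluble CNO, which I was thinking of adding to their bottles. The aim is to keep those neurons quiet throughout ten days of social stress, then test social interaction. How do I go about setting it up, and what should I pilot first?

CNO in the bottles is a reasonable approach, but first pilot whether it still inhibits your neurons after ten days, since sustained hM4Di activation can cause desensitization or compensation. Your slice skills are ideal for that.

Allow three to four weeks for expression, and confirm that your protocol covers the dosing and stress. Aim for about 5 mg/kg/day, roughly 0.03 mg/mL for a 25 g mouse drinking 4 mL daily. Correct for the salt form, use foil-wrapped bottles, and make it fresh daily. Check your supply, since twenty 10 mL bottles for ten days take 60 mg.

I'd pilot these in order:

- Measure intake in a few spare mice for three days on water and three on CNO, with a bottle on an empty cage to measure drips. If drinking drops, add 0.1% saccharin for all groups.
- Check daytime exposure in those mice. They drink mostly at night and clear CNO quickly, so inhibition may dip even when daily intake is on target. If you can, measure plasma CNO and clozapine at the ends of the dark and light phases, though brain effects may outlast plasma levels.
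- Give two hM4Di mice CNO for ten days and two plain water. Check placement, then compare responses to 5 to 10 µM CNO in slices and look for rebound excitability. This will only catch gross failure.
- Run the stress and interaction test on spare mice with someone experienced, to confirm you get avoidance. For defeat in males, screen CD-1 aggressors, use 5 to 10 minute bouts followed by housing across a divider, and agree on wound limits with your vet.

That leaves sixteen mice, so I'd stress them all, eight on CNO and eight on vehicle, which will only detect a large effect. Inject control-virus mice now to receive CNO and stress, because CNO converts partly to clozapine, and add unstressed controls if possible.

Start CNO a day before stress, stop after the last session, and test blind 24 to 48 hours later. Ideally, run the bouts a few hours into the dark phase, once the mice have been drinking. Verify expression in every brain.

If intake is erratic, exposure is low at session time or the response fades, inject 1 to 3 mg/kg intraperitoneally 30 minutes before each session, which covers the bouts rather than the whole day.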